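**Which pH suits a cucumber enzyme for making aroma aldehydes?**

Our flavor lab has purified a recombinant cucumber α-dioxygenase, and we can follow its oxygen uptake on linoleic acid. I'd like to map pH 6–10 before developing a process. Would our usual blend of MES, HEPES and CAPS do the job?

**Best answer**

I would start with individual 0.1 M buffers: acetate for pH 6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Phosphate and certain sulfonate buffers, HEPES included, can sharply slow α-dioxygenases, and MES and CAPS are unvalidated relatives. Blending spreads any inhibition over the entire curve, possibly unevenly, so you could pick the wrong process pH. Overlap Tris and glycine at pH 9 to expose buffer effects. Evidence for plant enzymes is sparse, so try your blend alongside, and adopt it only if the rates agree at every pH.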